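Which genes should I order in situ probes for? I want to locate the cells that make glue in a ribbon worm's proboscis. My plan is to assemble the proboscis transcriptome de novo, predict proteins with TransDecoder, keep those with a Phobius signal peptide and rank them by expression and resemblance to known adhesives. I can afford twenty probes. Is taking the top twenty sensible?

Filtering on one Phobius run can cost you candidates before ranking begins, since some TransDecoder proteins get an N-terminal transmembrane helix where a signal peptide is expected. Collect those with an early helix and no signal peptide, delete everything before the methionine closest to that helix, and rerun Phobius, noting each edit. Treat any that gain a signal peptide as putatively secreted. To see whether this suits a glue search, align a sample with curated homologs. If those are secreted and start near the new methionine, rank the recovered proteins with the rest, then choose your twenty.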